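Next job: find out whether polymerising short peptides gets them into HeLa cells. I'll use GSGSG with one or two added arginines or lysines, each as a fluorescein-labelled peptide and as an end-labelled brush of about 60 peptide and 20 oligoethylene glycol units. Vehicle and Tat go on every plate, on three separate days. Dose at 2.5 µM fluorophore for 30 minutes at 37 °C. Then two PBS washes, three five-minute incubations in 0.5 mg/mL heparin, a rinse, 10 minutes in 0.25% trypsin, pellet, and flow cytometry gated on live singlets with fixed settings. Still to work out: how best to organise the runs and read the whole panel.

A brush that gives more fluorescence than its matching peptide reads as better uptake on polymerisation. I'll put each pair on the same plate, with replicate wells, vehicle and Tat, vary positions between days, and stagger dosing so that everything gets 30 minutes. For each sample I'll subtract the vehicle median, express the result relative to Tat, and calculate brush-to-peptide ratios within each day, giving three independent replicates. Then I'll compare one charge with two, and arginine with lysine. Doses match fluorophore, so the comparison is per labelled molecule, with each brush carrying about 60 peptides.

Cationic brushes left on the cell surface could mimic uptake. They would, however, have to survive three rounds of heparin, which competes them off surface glycosaminoglycans, and then trypsin, which strips the proteins they cling to. Live gating also excludes leaky cells that soak up label. Any residue is unlikely to explain a substantial difference, so a consistent increase over the free peptide can be read as greater internalisation, including uptake into endosomes.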